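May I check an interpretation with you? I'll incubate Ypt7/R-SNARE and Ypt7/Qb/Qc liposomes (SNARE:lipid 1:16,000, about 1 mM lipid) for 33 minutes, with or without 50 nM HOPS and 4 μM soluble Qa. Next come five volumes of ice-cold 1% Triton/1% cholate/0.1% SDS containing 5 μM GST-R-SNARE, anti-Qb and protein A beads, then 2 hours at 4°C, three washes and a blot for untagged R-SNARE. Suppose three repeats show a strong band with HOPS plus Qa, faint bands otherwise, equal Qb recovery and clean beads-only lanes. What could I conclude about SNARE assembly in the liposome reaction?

Co-immunoprecipitation reports what happened on membranes only if complexes survive extraction and new ones do not form afterward. Fully assembled SNARE bundles meet the first condition well, since they tolerate cold detergent mixtures of this kind. The second needs checking, because solubilization lets previously separated SNAREs meet, and HOPS and Qa remain in the extract.

At 1:16,000 and 1 mM lipid, untagged R-SNARE is at most roughly 60 nM, falling to about 10 nM after dilution. GST-R-SNARE ends up near 4 μM, an excess of roughly 400-fold, and arrives with the detergent. Any Q-SNAREs assembling in the extract, with or without help from HOPS, should therefore capture almost exclusively the tagged protein, which runs separately on the blot. The competitor also exceeds the roughly 0.7 μM Qa, so it cannot be used up. It would have to be almost entirely inactive for assembly after lysis to explain a strong untagged band.

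HOPS might instead bridge R and Qb without a SNARE bundle forming. However, such binding should be much less resistant to detergent and washing, would face the same competitor, and would not readily explain the requirement for Qa. Equal Qb recovery and clean beads-only lanes also argue against unequal capture and nonspecific sticking.

The remaining limit is that these liposomes can fuse once soluble Qa completes the SNARE set. Complexes formed between membranes then reside in a single membrane, and further assembly can occur there. Extraction erases that distinction, which matters only for a claim about how many complexes were still in trans.

The result would support the conclusion that HOPS and Qa together strongly promote assembly of stable R- and Qb-containing SNARE complexes during the liposome incubation, before detergent addition. These are most likely the four-SNARE R/Qa/Qb/Qc complexes. The band represents accumulated assembly at 33 minutes, including any post-fusion cis complexes, and does not itself measure fusion.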